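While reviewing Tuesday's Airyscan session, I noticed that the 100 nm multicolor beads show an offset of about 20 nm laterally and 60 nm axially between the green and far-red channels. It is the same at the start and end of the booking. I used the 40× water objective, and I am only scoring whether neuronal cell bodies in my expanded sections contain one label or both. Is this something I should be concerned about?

No, that offset will not affect your scoring. A neuronal cell body is roughly 10 to 20 µm across before expansion, so even the 60 nm axial shift is hundreds of times smaller than the expanded cells you are classifying. It is also below the resolution of your images. Small offsets like this are normal residual chromatic aberration, and matching values at the start and end show that registration was stable.

You can score Tuesday's images as they are and keep the same setup for the next session. Save the bead measurement with the data, since it would be a useful reference if you later measure nanoscale distances between puncta.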